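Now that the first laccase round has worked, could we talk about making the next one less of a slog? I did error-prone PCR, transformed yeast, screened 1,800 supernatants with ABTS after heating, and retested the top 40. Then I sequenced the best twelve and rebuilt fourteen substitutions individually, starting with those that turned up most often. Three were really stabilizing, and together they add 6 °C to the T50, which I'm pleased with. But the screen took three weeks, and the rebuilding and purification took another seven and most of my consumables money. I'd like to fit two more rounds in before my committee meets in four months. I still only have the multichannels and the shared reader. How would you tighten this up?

I'd drop the individual rebuilding and purification, and let recombination and the screen sort out the substitutions. T50 can be measured in supernatant, so most of those seven weeks can go.

Start round two from your triple mutant, cotransforming the error-prone product and linearized vector with about 40 bp overlaps so the yeast assembles the library. Screen around 1,000 clones with a heat challenge that leaves the parent 20 to 30% active. Include four parent wells per plate, and rank on heated over unheated activity, rejecting clones with poor starting activity. Regrow the top 20 in triplicate, measure T50 on the best eight in a gradient thermocycler, and sequence those. Dilute supernatants equally into one buffer, since spent medium can shift T50.

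Sequence four random library clones alongside them. A minor template variant or early PCR error can be common before screening and recur in winners without helping, so treat new substitutions found in both groups as probable background.

For round three, shuffle the best five or six, or cotransform overlapping fragments of them, and screen 400 to 500 clones. Include parent DNA so harmful passengers can drop out. If you only get two or three winners, combining them directly is quicker. If you get none, try consensus substitutions or saturate your three known positions.

Allow five weeks per round and three to purify and characterize just the original, the triple mutant and the final winner. That leaves about a month spare. Should your committee want individual contributions, revert the winner's new substitutions and test them in supernatant.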